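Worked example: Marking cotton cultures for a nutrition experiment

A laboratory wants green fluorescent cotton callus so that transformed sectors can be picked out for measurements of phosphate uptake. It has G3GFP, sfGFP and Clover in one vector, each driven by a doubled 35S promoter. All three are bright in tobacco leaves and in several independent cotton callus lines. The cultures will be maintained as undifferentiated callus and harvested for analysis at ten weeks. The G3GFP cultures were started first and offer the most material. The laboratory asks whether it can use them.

A reporter should be judged in the tissue where it will be read. Callus is a poor guide when cotton is to be regenerated, because proteins of similar brightness can diverge as somatic embryos form. G3GFP becomes pale, whereas sfGFP and Clover remain bright with the same vector and promoter. Since doubled 35S can give strong fluorescence in four-month somatic embryos, fading at that stage casts suspicion on the variant, and each variant needs validation after differentiation.

These cultures, however, are harvested as undifferentiated callus. They never pass through that transition, and the reporter has already been seen to work in the only tissue that matters. The laboratory can use its G3GFP lines and follow the ordinary procedure.

1. Choose several independent lines, so that the uptake results do not depend on one insertion site.
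2. Image them beside empty-vector callus of the same age, grown on the same medium. Hold illumination, magnification, exposure and gain constant, and avoid saturating the detector.
3. Calculate net fluorescence as the mean signal of a sector minus the mean signal of the control callus. Exclude brown or dying tissue, which can fluoresce on its own.
4. Transfer healthy sectors that are clearly above background to fresh selective medium, keeping the lines separate.
5. Confirm the transgene by PCR. If a dim line is worth keeping, use a western blot to check for the protein before calling it silenced.
6. Inspect fluorescence at routine subcultures, then harvest at ten weeks and measure phosphate uptake as planned.

Recloning with another green protein or running a regeneration comparison would add months without improving this experiment. Fluorescence serves only to identify transformed callus, and all three proteins do that well. The amount of material available is therefore a sound reason to choose G3GFP.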